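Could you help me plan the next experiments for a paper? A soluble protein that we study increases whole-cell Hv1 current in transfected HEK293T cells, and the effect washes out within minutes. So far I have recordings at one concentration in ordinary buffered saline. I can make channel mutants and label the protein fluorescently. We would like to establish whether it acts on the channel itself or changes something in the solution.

The customary control is to add EGTA or EDTA and blame zinc scavenging if the effect disappears. Its weakness is that chelator alone shifts Hv1 activation by some −40 mV in HEK293T cells, so a direct activator can lose its effect too. I would proceed as follows.

1. Keep your main bath free of chelator and added divalent ions. This matters most. Use 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. For pipettes, replace HEPES with 100 mM Bis-Tris and set the pH to 6.5.

2. Put 1 mM EGTA in a separate aliquot. Record with neither addition, each alone and both, matching pH, to learn how much response is hidden.

3. Hold at −60 mV and deliver 1.5 s steps up to +60 mV every 10 s. Using the reversal potential Vrev, compute G = I/(V − Vrev). Fit G = Gmax/[1 + exp(−zF(V − V½)/RT)] and compare the midpoints, V½. Use 500 µM albumin as a positive control.

4. Try H140A, whose zinc affinity is about 30 times lower. A scavenger should lose much of its effect, whereas a response like that of wild type points toward direct action.

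5. Look for a contact by exchanging the S3–S4 loop with that of an unresponsive homolog and mutating loop residues. See whether sensitivity follows the loop. Be careful with H193, since it also coordinates zinc.

6. Measure association by FRET or single-molecule colocalization, with an unrelated protein of similar mass as the negative control. Include EGTA samples, because binding can persist when the gating effect is gone.

7. Redo step 2 for any new protein or cell type. In sperm, for example, expect much less masking.

Base your claim on the mutants and binding data together. How chelators shift gating is still an open question, and metal removal may contribute alongside binding.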